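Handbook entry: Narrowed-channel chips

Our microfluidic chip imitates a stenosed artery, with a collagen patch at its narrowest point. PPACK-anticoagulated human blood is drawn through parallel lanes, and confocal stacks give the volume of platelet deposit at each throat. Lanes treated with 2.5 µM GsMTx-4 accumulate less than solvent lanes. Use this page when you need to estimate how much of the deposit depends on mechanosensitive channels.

1. Add lanes containing 1 µM NF449 alone (N) and NF449 plus GsMTx-4 (NG), with matched solvent. GsMTx-4 cuts P2X1 calcium responses by about 40%, and this ATP-gated channel helps deposits grow, so a solvent comparison can exaggerate mechanosensing.
2. Verify that NF449 abolishes the α,β-methylene ATP calcium response in washed platelets with apyrase and external calcium, because the block must be complete.
3. Calculate 100 × (1 − NG/N) from each donor's volumes. Neither lane has working P2X1, so this gives the percentage of the remaining deposit that GsMTx-4 removes by other routes.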